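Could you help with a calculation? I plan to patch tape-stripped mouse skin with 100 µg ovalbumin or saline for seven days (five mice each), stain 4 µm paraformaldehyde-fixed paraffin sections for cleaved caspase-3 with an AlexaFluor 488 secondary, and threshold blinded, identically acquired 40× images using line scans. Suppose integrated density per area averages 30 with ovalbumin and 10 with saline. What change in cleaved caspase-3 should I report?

Your ratio is 30/10, so the question is whether anything besides cleaved caspase-3 differs between groups. Tape stripping injures keratinocytes and patching hydrates the skin, but your saline mice get both. Paraformaldehyde adds green fluorescence to that of keratin and collagen, while paraffin processing and any antigen retrieval alter epitope access. These are also shared, and equal background surviving your threshold would shrink the ratio.

Ovalbumin could add background selectively by recruiting eosinophils, which autofluoresce and can bind antibody conjugates, or by increasing tissue IgG, which an anti-mouse secondary would detect. The usual rabbit primary largely avoids the latter. To explain your difference, such signal would have to survive thresholding and contribute twice the entire saline reading. That seems unlikely after one week's exposure, particularly in epidermis, since eosinophils are mainly dermal. An ovalbumin section stained with control IgG would check this easily.

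Report a threefold increase in cleaved caspase-3 immunofluorescence per area with ovalbumin, or 200% above saline (30 versus 10 arbitrary units, five mice per group). Describe it as staining intensity, since it need not mean exactly three times as much protein or as many apoptotic cells.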